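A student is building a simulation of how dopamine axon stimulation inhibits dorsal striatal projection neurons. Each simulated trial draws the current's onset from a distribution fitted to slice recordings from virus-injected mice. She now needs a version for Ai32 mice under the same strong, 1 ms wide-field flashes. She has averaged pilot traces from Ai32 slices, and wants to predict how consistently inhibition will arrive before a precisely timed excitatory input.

A hasty model would widen the Ai32 onset distribution, wrongly predicting erratic inhibition.

**Which parameter should change?** Add the pilot latency offset, c, to the mean, because reporter expression can delay onset.

**What width should she use?** She should keep the viral standard deviation, since SD(L + c) = SD(L) and strong flashes should recruit axons reliably. Evidence is limited, so she should confirm this in single sweeps.

**What follows for the excitatory input?** Delaying it by c should let inhibition precede it about as consistently as in virus-injected mice.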